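A score with two sources can flatter whatever is rich in the wrong one. Yeast cells' volume gain before committing to division is used to judge how long they hold back. Faster growth also increases it, so quick growers seem more restrained even when their timing is identical.

Psychologists count choices of the poorer option as exploration. After rewards switch, that option is usually the former favourite, so people with stubborn habits look adventurous without exploring any more.

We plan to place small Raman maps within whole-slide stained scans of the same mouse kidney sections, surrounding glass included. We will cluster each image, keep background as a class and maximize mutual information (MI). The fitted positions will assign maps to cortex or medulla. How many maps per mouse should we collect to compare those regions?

Group membership here comes from a score that may reward something irrelevant, and replication cannot average away such a bias.

- **Scores:** volume gain, poorer choices, MI.
- **Targets:** restraint, exploration, true position.
- **Intruders:** growth rate, habit, glass beside tissue.

MI credits tissue that consistently overlies glass, so medullary maps could slide to the rim and be called cortex.

Settle placement before choosing numbers. With infrared maps, a background class doesn't stop this attraction; suspect it for Raman too. Mark background in both images and pilot restricted mutual information, which softly penalizes tissue–background pairs and leaves tissue pairings open:

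MI + m·log(1−α) + b·log(1 + αm/b).

Use α = 0.25, with m the fraction empty in only one image and b the fraction empty in both (omit the last term if b = 0). Check that it recovers fields of known position, then base replication on the variance among verified maps.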